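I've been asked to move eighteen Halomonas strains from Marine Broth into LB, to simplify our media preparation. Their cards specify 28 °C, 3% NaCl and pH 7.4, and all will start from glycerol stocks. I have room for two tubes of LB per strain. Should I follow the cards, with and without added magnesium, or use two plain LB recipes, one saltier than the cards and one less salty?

The first option carries a number from one recipe into another as though it belonged to the organism alone. But a requirement found in one background can shift in another, and the resulting failure is easily blamed on whichever ingredients were left behind.

My 3% describes growth in Marine Broth. If it is too low in LB, I could list strains as needing marine media when plain LB would serve.

Halomonas salt requirements do depend on the base medium, and are often higher in LB, for unknown reasons. Raising NaCl alone to 8% rescues roughly three quarters of low-salt failures, while magnesium is untested. So I'll take the second option: 10 g tryptone and 5 g yeast extract per litre, with 80 g total NaCl as the default and 20 g as the fallback. I'll check viability in Marine Broth, allow 14 days, and confirm growth by subculture. Anything that fails in both tubes, and then at 3%, stays in Marine Broth.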